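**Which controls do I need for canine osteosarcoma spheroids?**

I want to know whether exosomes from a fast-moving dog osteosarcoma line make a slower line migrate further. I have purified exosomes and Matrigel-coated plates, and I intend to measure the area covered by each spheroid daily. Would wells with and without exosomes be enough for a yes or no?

**Best answer**

When recipient cells secrete exosomes, even your control areas are measured in the presence of exosomes. In diffuse midline glioma spheroids, adding a sibling clone's exosomes causes no detectable change in migration, but the same concentration partly restores movement after GW4869 has reduced exosome release. That rescue is known for sibling clones in serum-free medium with growth factors. It isn't established for osteosarcoma or unrelated lines, so you would be checking whether it applies.

If plain addition gives a clear response, you have your answer. Otherwise, find a GW4869 dose that lowers vesicle release without harming your cells. Run DMSO and GW4869 in parallel, each with either donor exosomes or a mock isolate from medium that never touched cells. Leave the drug in, photograph daily and divide migrated area by each spheroid's starting area.

Subtract the mock value from the exosome value in each background. A clearly larger gain under GW4869 reveals activity in inhibited cells that plain addition misses. Make that comparison before you answer "no".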